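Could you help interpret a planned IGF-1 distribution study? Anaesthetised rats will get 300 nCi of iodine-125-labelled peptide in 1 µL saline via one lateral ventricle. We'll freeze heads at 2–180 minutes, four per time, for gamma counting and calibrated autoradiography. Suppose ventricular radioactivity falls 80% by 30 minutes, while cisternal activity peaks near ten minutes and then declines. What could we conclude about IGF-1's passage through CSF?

What I'd be counting is iodine-125, so I first ask whether it stays on IGF-1 long enough to report the peptide's movement. Free iodide or fragments would also travel with CSF, and the choroid plexus can remove iodide. To overturn the reading, though, a large share of the label would have to come off within the first 10–30 minutes. CSF has few cells and little proteolytic activity, deiodination is mainly a cellular process, and IGF-1 is a compact, disulfide-bonded peptide that can be further protected by binding proteins in CSF. Assuming a sound injectate, I expect the early signal to be mostly intact peptide. Breakdown matters more after tissue uptake and over hours, so I would want acid precipitation or chromatography before calling late tissue counts intact IGF-1.

Next I wonder whether the injection itself could push the tracer downstream. One microlitre is small against a rat's total CSF volume of roughly a few hundred microlitres, and less than a minute's production at roughly 2–3 µL per minute. It could affect initial local mixing, but could hardly drive a half-hour washout. Normal production replaces the small ventricular volume quickly enough to do that, and freezing the heads keeps the fluid in place for mapping.

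I would conclude that IGF-1 is carried rapidly from the lateral ventricle through the ventricular system into the cisterns, arriving within minutes and then moving onward, consistent with bulk CSF flow. An 80% fall over about 30 minutes corresponds to a ventricular half-time of roughly 13 minutes if the decline is approximately exponential. The cisternal peak near ten minutes marks when removal there catches up with arrival. These curves don't mean that 80% has entered brain or left the head, and the autoradiographs and total counts will show how much remains in adjacent tissue and other CSF spaces.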